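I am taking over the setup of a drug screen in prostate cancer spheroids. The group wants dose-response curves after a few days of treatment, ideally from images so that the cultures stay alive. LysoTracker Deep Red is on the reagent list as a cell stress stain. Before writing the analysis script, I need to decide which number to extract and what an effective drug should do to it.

The images arise from dye accumulating in each spheroid's outer layers, and summing the pixels gives a total that also depends on size. That total falls with dose and usually follows ATP in LNCaP treated for two days and VCaP treated for four. A script that searches for stress-induced brightening would be looking in the wrong direction.

I'll keep mean intensity apart from it. Some arrested spheroids look a little brighter on average, though that is only a visual impression. Nor will I equate a lower total with killing.

Agreement has exceptions, such as the low-dose ATP response to cisplatin that the dye misses in VCaP, and I can't count on it for longer treatments or lysosome-acting drugs. So my first plate will be a dose series at our exact exposure time. I'll stain with 20 nM dye for about 8 hours, collect total signal, mean signal and area, then read ATP from the same wells.

A dose-dependent shift in signal per unit ATP will mean changing assays and checking for senescence or lysosomal effects. Otherwise, I'll screen with total fluorescence as my live estimate of viability.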